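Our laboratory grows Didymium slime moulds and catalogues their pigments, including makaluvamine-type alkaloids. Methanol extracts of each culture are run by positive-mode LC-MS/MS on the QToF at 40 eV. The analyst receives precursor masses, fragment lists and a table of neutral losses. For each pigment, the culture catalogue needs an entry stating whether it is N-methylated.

Neutral losses arise when collisions break an ion apart, sometimes after its atoms have reorganized. The pyrroloiminoquinone core apparently reorganizes enough to release •CH₃ and CH₄ even from methyl-free pigments, so neither loss justifies an N-methyl entry.

1. Measure mass error on known compounds, because bias distorts formula assignments.
2. Look for HCN and CH₃NO losses, which suggest unbranched makaluvamines. Comparisons are meaningful only within a class.
3. Require an extra 14.0157 Da over the unmethylated parent in both precursor and core fragments. This is the decisive check, because a heavier precursor alone could reflect a side-chain carbon. The protonated core moves from m/z 188.0818 to 202.0975.
4. Consider O-methyl, S-methyl and side-chain remnants, since each also adds carbon.
5. Enter "putative N-methyl" or "putatively unmethylated" when formula and fragments agree, or a reference spectrum matches. Otherwise enter "unassigned", so that guesses stay out of the catalogue.
6. Confirm that these steps distinguish methyl-free makaluvamine I from N-methyl makaluvamine A, because the procedure comes from one instrument and is unvalidated.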